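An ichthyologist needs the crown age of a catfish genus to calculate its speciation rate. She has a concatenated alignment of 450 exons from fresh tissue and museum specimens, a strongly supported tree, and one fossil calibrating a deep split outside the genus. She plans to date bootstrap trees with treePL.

Branch depth is approximately rate multiplied by time. The fossil therefore fixes the rate, giving crown age ≈ calibration age × crown depth / calibrated node depth. Both depths come from processed sequences, so alignment and filtering can change their ratio substantially while preserving the topology. Bootstraps inherit those choices and cannot expose their effect.

It follows that she must vary the processing. She should cross two aligners, one codon-aware, with three sample completeness thresholds, redo branch lengths, smoothing cross-validation and bootstrap dating under the same calibration, and carry the resulting sensitivity range into her speciation rate.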